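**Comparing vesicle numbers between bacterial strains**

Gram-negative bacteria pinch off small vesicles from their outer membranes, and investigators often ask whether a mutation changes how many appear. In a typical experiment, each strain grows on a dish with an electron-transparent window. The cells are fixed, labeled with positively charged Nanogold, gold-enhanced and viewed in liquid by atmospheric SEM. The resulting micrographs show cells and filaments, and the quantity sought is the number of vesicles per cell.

This count requires a further stain. Surface gold can leave released vesicles barely visible, probably by depositing too little metal, so attractive micrographs may conceal strain differences.

After enhancement, load the membranes with heavy metals by modified NCMIR staining. Working in a fume hood and washing after each treatment, apply osmium tetroxide with ferricyanide, thiocarbohydrazide, osmium tetroxide again, uranyl acetate overnight, and lead citrate. Osmium binds the lipid, and the later treatments build up contrast. Because the benefit is established only qualitatively, in one species, include a known overproducer to verify detection.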